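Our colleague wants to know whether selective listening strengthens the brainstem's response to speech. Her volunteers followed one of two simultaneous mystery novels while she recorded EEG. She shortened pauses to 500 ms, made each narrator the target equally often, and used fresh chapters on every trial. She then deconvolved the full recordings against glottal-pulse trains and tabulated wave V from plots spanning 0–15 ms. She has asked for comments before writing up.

These amplitudes cannot yet be interpreted. Even half-second pauses evoke large cortical offset and onset responses that depend on attention. Deconvolution spreads them into a slow shift that starts before zero lag and continues under wave V, so equal peaks can look unequal. Glottal-pulse regressors make this worse, and high-pass filtering cannot be trusted to remove it.

She should find silences exceeding 490 ms in each narrator's separate track and zero the EEG during all of them, even when the other narrator is speaking. Keeping the timing intact, she should derive both responses from that same masked EEG. Because evidence on the shift is limited, she should plot long negative lags with and without masking, and compare the 4–9 ms maxima only once baselines agree.

The chapters are a second problem. Different material from one narrator can evoke substantially different responses regardless of attention, so balancing narrators is insufficient. Masking cannot repair this. She needs recordings in which every passage is attended once and ignored once, in counterbalanced order.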